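Calcium imaging of worm muscle is meant to reveal how well motor neurons release transmitter when stimulated with light. Yet mutants with badly impaired release can reach normal peaks, probably because their muscles grow more excitable. Their weakness emerges as earlier fatigue during two minutes of stimulation.

Cell biologists face something similar with stress granules, which are clumps of RNA and protein. In prostate cancer cells given an androgen receptor blocker, knocking down that receptor delays granule formation. The customary harsh stress conceals the delay, probably by overriding the receptor's contribution, so mild stress is needed.

In both cases, a damaged system can still earn full marks.

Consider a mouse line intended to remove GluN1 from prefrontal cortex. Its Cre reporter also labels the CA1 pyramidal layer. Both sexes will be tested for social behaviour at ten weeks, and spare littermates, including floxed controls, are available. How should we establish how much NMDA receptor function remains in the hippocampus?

The convenient choices, a chromogenic stain and a memory task, are also tests that may not require an intact system, and such tests make losses look small. Like the calcium peak, the stain is not proportional to what it reports, and expressing cells probably hide empty neighbours. Like the harsh stress, the task may yield a full response despite the deficit. We could wrongly call CA1 spared.

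Near-normal staining and behaviour can accompany loss of NMDA currents in about half the neurons, although that figure is thinly supported. The remedy differs from those above, because deletion happens cell by cell and must be counted that way.

Record spontaneous currents from CA1 neurons of several ten-week-old mice per genotype, near −77 mV, without magnesium and with 15 µM glycine and GABA receptor blockers. Positive cells retain slow events in 20 µM NBQX and lose them in 50 µM D-AP5. Negative cells have clear fast events that NBQX alone eliminates. Confirm that controls are essentially all positive, and report the negative fraction with its confidence interval.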